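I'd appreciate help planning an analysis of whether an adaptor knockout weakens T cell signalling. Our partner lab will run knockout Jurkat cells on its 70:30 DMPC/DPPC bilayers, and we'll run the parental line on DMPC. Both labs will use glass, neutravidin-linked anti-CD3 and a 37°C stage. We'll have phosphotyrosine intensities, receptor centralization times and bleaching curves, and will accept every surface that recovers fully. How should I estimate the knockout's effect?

Your genotypes will sit on different lipid compositions, and that alone can produce the result you are looking for. Jurkat cells show weaker tyrosine phosphorylation and later receptor centralization on 70:30 DMPC/DPPC than on fully fluid bilayers. Your acceptance rule will pass both surfaces, because neutravidin on the mixture recovers fully despite diffusing about 15% more slowly.

1. Agree on one composition, and run both cell lines on it in each lab. This matters most, since no analysis can separate genotype from surface when they always change together.

2. To choose it, prepare DMPC, the partner's mixture and neighbouring ratios on matching glass, all with 2 mol% DSPE-PEG2000-biotin. Verify comparable protein loading by fluorescence.

3. Bleach the labelled protein in replicate at 37°C, and fit each curve for diffusion coefficient and mobile fraction. Plot both against composition. They should level off at the DMPC values across 80–100% DMPC. Choose well within the range where both agree to within replicate scatter.

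4. If your interpretation requires evenly distributed antibody at the nanoscale, add atomic force microscopy at 37°C. Record 3 µm × 3 µm fields before and after a 1 hour incubation in the fluid cell with 1 µg of neutravidin in 300 µL PBS. Limited imaging shows new features on the 70:30 mixture on a wafer, but their presence on glass or at other ratios is unsettled.

5. Should you see features, try warming and examine coated DMPC. Reversible loss suggests gel, and similar features on DMPC suggest protein clusters. Neither explanation is established, and your comparison needn't wait for one.

Don't try to rescue the original design by adjusting the signals by 15%, because that figure describes diffusion alone. Put both lines on the shared surface, for which your DMPC is suitable, and estimate the effect from the knockout-versus-parental difference within each lab.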